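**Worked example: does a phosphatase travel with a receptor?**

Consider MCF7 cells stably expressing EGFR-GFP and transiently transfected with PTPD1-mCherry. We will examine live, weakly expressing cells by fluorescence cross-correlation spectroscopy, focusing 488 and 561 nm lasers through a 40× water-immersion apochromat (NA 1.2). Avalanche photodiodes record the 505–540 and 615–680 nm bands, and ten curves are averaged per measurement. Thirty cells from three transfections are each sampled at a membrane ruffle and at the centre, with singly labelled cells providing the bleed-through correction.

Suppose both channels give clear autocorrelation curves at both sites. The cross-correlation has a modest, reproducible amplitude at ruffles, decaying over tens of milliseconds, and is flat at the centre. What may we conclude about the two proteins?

We may conclude that a fraction of PTPD1 travels with EGFR at ruffles, with no detectable co-movement at the cell centre.

Cross-correlation arises when green and red molecules enter and leave the focus together. Proteins that merely occupy the same region fluctuate independently, and bleed-through has already been corrected using the singly labelled cells. A decay over tens of milliseconds suits a membrane-associated assembly, since a free cytosolic protein would cross the focus in roughly a millisecond.

Could poor overlap of the green and red detection volumes be hiding an association at the centre? Poor overlap lowers cross-correlation, but the same optics detect it at ruffles in the same cells. The overlap would have to collapse between sites differing by only a few micrometres in depth, which is implausible with a water-immersion apochromat in an aqueous sample. The clear autocorrelations also show that both proteins are measurable at the centre. The difference between sites therefore stands.

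The modest amplitude is unsurprising, because ordinary differences in focal volume, non-fluorescent mCherry and unlabelled endogenous partners all reduce it, so it will tend to understate the associated fraction. Moving together can mean direct binding, a bridging protein or a shared membrane carrier. The finding is thus a local association: at ruffles, some PTPD1 and EGFR belong to the same slowly moving assembly.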